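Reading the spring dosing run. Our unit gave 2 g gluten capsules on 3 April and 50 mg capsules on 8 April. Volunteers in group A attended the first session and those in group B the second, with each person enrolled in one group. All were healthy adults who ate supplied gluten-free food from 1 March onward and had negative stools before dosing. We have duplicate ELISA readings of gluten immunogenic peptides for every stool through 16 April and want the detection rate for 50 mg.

Credit group B's positives to the 50 mg capsule and calculate the rate in the ordinary way.

1. Match each sample to its donor's dosing record. Attribution becomes doubtful when the same person has recently eaten grams of gluten, because peptides can resurface after negative days, a week or more later, looking like a new small dose. Although these sessions were five days apart, nobody in group B took the 2 g dose, and their normal diet ended over five weeks earlier.

2. Score a group B volunteer as detected if any stool is positive 0.5–3 days after the capsule. Only one dose can account for it. That window rests on limited evidence, so list any later positives with their times to check how well it fits.

3. Divide the number detected by the number in group B sampled during the window, and give a confidence interval to show the precision. Neither an indeterminate category nor a carryover adjustment is required, because no volunteer has overlapping excretion windows.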